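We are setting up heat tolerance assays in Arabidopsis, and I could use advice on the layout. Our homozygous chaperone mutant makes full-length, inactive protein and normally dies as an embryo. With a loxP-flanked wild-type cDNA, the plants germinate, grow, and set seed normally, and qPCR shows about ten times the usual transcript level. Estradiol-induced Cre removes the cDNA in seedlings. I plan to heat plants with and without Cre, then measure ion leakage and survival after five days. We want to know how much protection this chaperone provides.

The customary comparison treats complemented plants without Cre as wild type, but normal growth only shows that they have enough chaperone for mild conditions. Tenfold transcript may add little protein, and the inactive form may compete with it. Heat could kill both of your groups, making an important chaperone look dispensable.

The most valuable change is to use siblings with a native wild-type allele as your reference.

1. From a heterozygous parent, obtain heterozygous and homozygous mutants carrying the cDNA, each with and without Cre. Treat them all with estradiol. Make Cre-negative heterozygotes the default control, and keep complemented homozygotes as a separate group.

2. Blot for total chaperone in the tissue you will assay. Divide by the level in heterozygotes lacking the cDNA to get R, then estimate the functional share in homozygotes as (R − 1)/R. If R were 1.5, only a third would be functional, below a heterozygote's nominal half. Your transcript ratio would suggest 90%. The estimate assumes that mutant protein is unchanged, so also compare a functional response, such as clearance of heat-induced aggregates.

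3. Pilot your heat treatment on all four genotypes. Follow leakage, bleaching, and survival throughout the five days, because incomplete rescue can look fine early and merely delay the damage.

4. Collect tissue before the most sensitive genotype collapses. If you need living material on day five, pilot milder heat.

5. Admit complemented homozygotes as controls only if their molecular response, injury, and survival match those of heterozygotes. Otherwise, report them as partial loss-of-function plants.

The evidence behind this advice is narrow and comes from mice, where a shortage of wild-type protein is the likely but unproven explanation. No safe protein share is known. Your construct may rescue fully, and the pilot will tell you whether it does.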